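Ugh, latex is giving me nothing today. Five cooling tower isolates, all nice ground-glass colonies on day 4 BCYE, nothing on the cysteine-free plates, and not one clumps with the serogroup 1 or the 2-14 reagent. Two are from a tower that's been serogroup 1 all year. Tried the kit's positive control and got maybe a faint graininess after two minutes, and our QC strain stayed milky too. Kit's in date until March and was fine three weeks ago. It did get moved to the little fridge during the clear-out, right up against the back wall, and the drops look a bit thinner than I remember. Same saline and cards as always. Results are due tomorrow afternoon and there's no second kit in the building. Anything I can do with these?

Your latex has most likely frozen against the fridge wall. With both positive controls failing, today's results are invalid, and the isolates still look like Legionella. Freezing damage is permanent, so order a kit now for morning delivery, or borrow one from a nearby hospital or water lab.

Cold or poorly mixed reagent is the only easily fixed alternative. Let the bottles reach room temperature, mix well and repeat the controls once. Unless they clump clearly within the kit's stated time, quarantine it. Don't extend the reading time or count graininess as positive.

Subculture all five and the QC strain onto BCYE today, but keep the original plates, because overnight growth may be thin and the existing colonies should be fine for tomorrow's latex. Run the new kit's controls first. If you can't get one, a lab with pneumophila and serogroup 1 PCR could test colonies the same day.

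Failing that, report on time as Legionella species, confirmed by cysteine dependence, with counts and with species and serogroup to follow, using your SOP's wording. Don't assign serogroup 1 from the tower's history. If any count exceeds an action level, phone the client today, since treatment needn't wait for typing.

Before the replacement goes in that fridge, leave a min/max thermometer at the back overnight and check any other reagents stored there.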